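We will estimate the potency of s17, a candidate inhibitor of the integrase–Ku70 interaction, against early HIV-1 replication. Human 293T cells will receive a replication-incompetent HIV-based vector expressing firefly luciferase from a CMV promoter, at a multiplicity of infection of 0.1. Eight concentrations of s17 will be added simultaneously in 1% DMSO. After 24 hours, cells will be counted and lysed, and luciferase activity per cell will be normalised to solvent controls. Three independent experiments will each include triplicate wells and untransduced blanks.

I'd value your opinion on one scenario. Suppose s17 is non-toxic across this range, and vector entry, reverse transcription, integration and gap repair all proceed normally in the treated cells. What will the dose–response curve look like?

Luciferase activity per cell depends on how many vector genomes become available for expression, how strongly each is expressed, and how well the enzyme works in the lysate. The scenario leaves the first unchanged and excludes toxicity, so any dose dependence would have to come from a side effect on expression or detection.

DMSO is not entirely inert at 1%, since it can alter membranes and CMV-driven expression. However, it is present at the same concentration in the solvent controls, so its effect divides out. It could produce a trend only if its concentration varied along the dilution series. The plastic could adsorb some s17, but lowering the free dose cannot create a response where there is none. Counting and lysis are likewise shared by all wells.

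The more credible risk is that s17 acts on the reporter. Some small aromatic molecules inhibit firefly luciferase, or stabilise it in cells and raise the signal, and others affect CMV transcription. Normalising to cell number and solvent would not remove these effects. To bend the curve through enzyme inhibition, though, enough s17 would have to remain active after medium removal and dilution into lysis buffer and substrate. Only a minority of compounds interfere appreciably, and nothing given marks s17 as one. Nor does targeting the integrase-binding site of Ku70 imply an effect on the promoter.

The expected curve is therefore flat, at about 100% of the solvent control across all eight concentrations, with ordinary scatter and no IC50 to fit. Untransduced blanks should remain near background. If a reproducible slope did appear under these assumptions, it would point to reporter interference, which could be checked by treating cells that already carry the integrated reporter and by adding s17 to control lysate.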